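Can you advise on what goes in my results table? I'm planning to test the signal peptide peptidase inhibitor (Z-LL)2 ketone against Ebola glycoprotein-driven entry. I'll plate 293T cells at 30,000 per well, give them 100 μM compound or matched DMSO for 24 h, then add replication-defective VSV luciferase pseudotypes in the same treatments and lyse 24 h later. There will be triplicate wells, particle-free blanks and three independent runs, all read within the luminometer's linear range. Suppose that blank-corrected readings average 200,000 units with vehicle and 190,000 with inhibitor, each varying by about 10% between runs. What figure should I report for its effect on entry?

Let's put the numbers side by side. We have 190,000 divided by 200,000, or 95% of vehicle. The difference is 10,000 units, while each condition varies by about 20,000 between runs. With three runs, the standard error on the ratio is roughly eight percentage points, or less if the paired readings move together.

Could 48 hours at 100 μM harm the cells or suppress luciferase expression? It could in principle, but that would lower the signal and imitate inhibition, and we have almost no drop to explain. For toxicity to hide a real entry block, we would need something else to raise the signal by a nearly matching amount, which is unlikely.

Could something saturate? The luminometer is in range. Our 30,000 cells will double roughly twice, so they may approach confluence in a 96-well plate, but equally in both arms. The particles cannot spread, so later rounds of infection cannot make up for an early block. A very large inoculum could flatten the response by infecting every cell several times, but nothing here points to that, and an ordinary titrated dose would reveal substantial inhibition.

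Could the compound run out? Assuming 100 μL, we supply about 10 nanomoles, vastly more than the cells' target enzyme, and we supply it again with the particles. This hydrophobic compound may not all stay dissolved, but it normally works in cells at low micromolar to tens of micromolar concentrations, so we have some margin. We should still list the dose as nominal.

In the table, we report entry as 95% of the DMSO control at 100 μM, with the standard deviation of the three within-run ratios, and describe it as no detectable inhibition under these conditions. If the column requires percentage inhibition, we enter 5% and note that it lies within run-to-run variation. These data argue against a large block, although they cannot exclude a modest one.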